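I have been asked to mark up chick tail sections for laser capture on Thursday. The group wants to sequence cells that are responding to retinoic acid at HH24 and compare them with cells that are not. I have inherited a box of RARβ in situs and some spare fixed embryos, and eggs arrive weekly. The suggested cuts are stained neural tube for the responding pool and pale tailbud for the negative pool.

A target gene reports retinoic acid only in cells where that gene is able to respond. In the late chick tailbud, RARβ stays weak even though signalling is active. If I follow these slides, I will put responding cells in the negative pool, and the whole gene list will rest on a false contrast. The handsome neural tube staining tells me only that the probe is good.

I need Crabp2 on the spare embryos first. It carries DR1/DR2 response elements where RARβ has DR5, which might explain why it reveals the tailbud activity, though that is unproven.

I also want evidence from the tissue I will be cutting. I will culture HH19-22 tailbuds for 24 hours with 5 µM RAR and RXR antagonists or vehicle, develop them together, and look for reduced Crabp2. If that holds, I will draw my outlines from Crabp2 on adjacent sections. I expect the neural part of the chordoneural hinge and the medial mesoderm progenitors to count as responding. Anything unstained gets labelled "Crabp2-negative", since this gene could miss activity too. Thursday will have to slip.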